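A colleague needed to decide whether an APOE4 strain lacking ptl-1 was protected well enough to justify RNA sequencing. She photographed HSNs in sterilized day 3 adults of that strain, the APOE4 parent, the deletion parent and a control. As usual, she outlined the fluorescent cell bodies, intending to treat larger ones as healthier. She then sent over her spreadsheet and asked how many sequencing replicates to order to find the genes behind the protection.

Establish protection before ordering. The deletion enlarges the soma's appearance even without APOE4, so her spreadsheet cannot demonstrate rescue. She should reopen the images and calculate the fraction of proximal axons with extra right-angle turns, atypical diagonals or anterior hooks, which accumulate in adults despite resembling miswiring. Blebbing, beading and loss confirmed without GFP need a separate tally. Sequencing is justified if the deletion lowers the abnormal fraction in APOE4 worms and bagging falls correspondingly in fertile siblings. That behavioral check matters because the shape score has only one laboratory's support.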